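A fly researcher would naturally regard plain agar as a neutral arena. Yet larvae that flee Erwinia-contaminated yeast on nutrient agar stay put on plain agar, probably because unfed bacteria make no repellent. Simplifying a setup can remove something that the response depends on, and so give a convincing false negative.

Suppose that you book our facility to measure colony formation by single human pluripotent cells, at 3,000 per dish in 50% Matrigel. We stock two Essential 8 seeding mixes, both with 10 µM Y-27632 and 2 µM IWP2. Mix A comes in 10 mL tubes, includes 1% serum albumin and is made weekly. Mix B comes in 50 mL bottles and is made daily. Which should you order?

Mix B is the simpler background, and simple backgrounds can leave living things short of what they need to perform. With no albumin, it is the counterpart of plain agar, and missing colonies could be misread as a weak line.

We recommend A. ROCK inhibition with Y-27632 can be too little for sparsely embedded cells, whereas adding albumin can bring survival level with 10% CloneR. Albumin's role is untested, and may be protective instead of nutritional. Use A for resuspension and the 3 mL overlay, then drop the albumin after 24 hours. Because outcomes differ between labs, check each new line with triplicates of A, B and CloneR, counted on day 5.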